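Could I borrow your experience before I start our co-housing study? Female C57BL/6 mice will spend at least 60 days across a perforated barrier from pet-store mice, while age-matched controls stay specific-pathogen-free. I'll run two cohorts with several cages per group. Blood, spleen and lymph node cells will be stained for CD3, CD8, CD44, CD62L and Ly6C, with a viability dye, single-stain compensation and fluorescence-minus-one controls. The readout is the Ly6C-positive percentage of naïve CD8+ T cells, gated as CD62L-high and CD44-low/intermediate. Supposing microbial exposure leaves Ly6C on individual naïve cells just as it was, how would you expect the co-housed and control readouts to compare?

Let's start with what this gate relies on. It was established in clean laboratory mice, and it assumes that antigen-experienced CD8 cells either become CD44-high or lose CD62L. Our co-housed mice will have many more effector and memory cells, often Ly6C-positive, so we need to ask whether that separation still holds.

It largely should. C57BL/6 mice resolve CD44 well, central and virtual memory cells are CD44-high, and effectors are generally CD44-high and CD62L-low. Newly activated cells could fall inside our gate, but they pass through that state in about a day, and only a small fraction of the repertoire responds at once. After 60 days, the main initial wave of infection should also be over.

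Now we can put rough numbers on it. If 20% of true naïve cells are Ly6C-positive and 90% of intruders are, contaminating 2% of the gate takes our readout to about 21.4%. Reaching 30% would require one gated cell in seven to be an intruder. With a boundary set below the memory peak, that is unlikely. We can confirm it from the same files by tightening the CD44 gate.

We also rely on the naïve pool keeping a similar composition, since preferential survival or recruitment of Ly6C-positive cells could move the percentage without changing any individual cell. However, antigen recruits only a small share of naïve cells. A ten-point rise would require the positive subset to gain about 1.7-fold relative to the negative one, which is a substantial additional biological effect that we have no particular reason to assume.

So, under your supposition, we expect about the same Ly6C-positive percentage in co-housed and control mice, comparing each tissue with its counterpart. Naïve cells will make up a smaller share of total CD8 cells after co-housing, but that does not itself alter a percentage calculated within the naïve gate.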